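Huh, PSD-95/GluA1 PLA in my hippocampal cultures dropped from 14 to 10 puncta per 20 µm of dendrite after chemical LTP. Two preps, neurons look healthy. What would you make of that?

I'd treat it as unconfirmed. You'd expect a rise, and a 30% drop in two preps could be ordinary variation, so see whether both fell.

If it holds, I'd first suspect the induction, since NMDA receptor activation can tip cultures into depression while they still look healthy. Alternatively, puncta may be merging in enlarged spines, or a denser PSD may be excluding antibodies. Clustering can enlarge PLA puncta without adding more, though this varies between labs and may not apply here, so check punctum area and intensity in your existing images at one threshold. GluA1 binds PSD-95 through TARPs, so PLA is only an indirect measure of synaptic receptors.

Run two more preps with sham and APV controls, staining sister coverslips for surface GluA1 at the same time point. If that falls too, adjust the induction, typically 200 µM glycine for 3 to 5 minutes without magnesium. If it rises, suspect the PLA readout, and use surface GluA1/PSD-95 colocalisation instead unless area or integrated intensity reliably tracks the rise.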